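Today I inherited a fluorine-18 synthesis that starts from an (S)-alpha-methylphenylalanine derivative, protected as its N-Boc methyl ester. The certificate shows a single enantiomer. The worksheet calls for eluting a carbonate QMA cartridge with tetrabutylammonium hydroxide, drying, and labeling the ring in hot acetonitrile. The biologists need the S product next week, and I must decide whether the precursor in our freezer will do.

Could the base scramble this center? It could if the alpha carbon carried a hydrogen. In that case an N-Boc methyl ester could emerge almost racemic, switching to tosylate would barely help, and I would want an N-trityl tert-butyl ester. But my compound has a methyl group where that hydrogen would be. It cannot enolize at the stereocenter, and ring labeling breaks no bond to that carbon. I will use the freezer stock, follow the hydroxide worksheet as written, and run our normal quality checks.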